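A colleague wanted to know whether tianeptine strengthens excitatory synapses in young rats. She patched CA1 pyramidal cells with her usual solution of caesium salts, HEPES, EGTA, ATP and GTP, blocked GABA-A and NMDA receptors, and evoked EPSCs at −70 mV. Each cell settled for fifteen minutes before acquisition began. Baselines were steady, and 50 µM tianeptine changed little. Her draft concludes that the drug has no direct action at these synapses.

Repeat the experiment with 100 µM spermine in the pipette. Native polyamines restrain calcium-permeable AMPA receptors even at −70 mV, and tianeptine appears to relieve that block. Her internal washes polyamines out, which can more than double EPSCs within ten minutes. Her steady baseline may therefore be a plateau at which the drug has nothing left to relieve.

1. Use, in mM, 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP, 7 disodium phosphocreatine and 0.1 spermine, at pH 7.4 and slightly below bath osmolarity.
2. Keep both blockers and the holding potential. Stimulate every 6–10 seconds at about 20% of the maximal response.
3. Acquire from break-in. Divide the mean amplitude at 10–15 minutes by that of the first 30 seconds. A value near one indicates stability, while a large rise suggests washout.
4. Apply tianeptine to a pathway that has not undergone long-term potentiation, which can also mask enhancement. Measure after 10–20 minutes.
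5. Interleave cells with and without spermine.

If enhancement appears, 200 µM NASPM should reverse it, and spontaneous EPSCs should become larger without becoming more frequent. Pipette GDP-βS at 0.5 mM should prevent it if postsynaptic G proteins are needed. Identify the receptor with antagonists, expecting partial loss if both µ and δ receptors contribute.

The evidence comes mainly from juvenile mice, relief of block is inferred, and results vary between labs. She should let the interleaved cells show whether this applies to her rats.

Should she move on to selective µ agonists, direct enhancement is disputed, since some show only disinhibition with native polyamines intact. She should then add field recordings with and without GABA-A blockade.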